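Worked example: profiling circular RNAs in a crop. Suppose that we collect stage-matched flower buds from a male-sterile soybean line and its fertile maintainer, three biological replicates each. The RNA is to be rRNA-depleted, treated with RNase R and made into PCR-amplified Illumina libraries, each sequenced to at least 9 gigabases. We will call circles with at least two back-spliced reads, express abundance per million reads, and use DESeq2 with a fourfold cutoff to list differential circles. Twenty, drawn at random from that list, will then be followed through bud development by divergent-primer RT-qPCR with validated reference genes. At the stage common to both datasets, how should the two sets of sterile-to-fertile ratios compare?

Sparse junction counts are the first concern, since a circle seen in two reads can show a fourfold ratio by chance. However, two reads is only the detection threshold. Used with its usual significance test, DESeq2 accounts for counting noise and variation among replicates, so the weakest candidates seldom qualify. Selecting large ratios will still exaggerate some, but this generally inflates a real difference without reversing it.

RNase R enrichment and library amplification also favour some circles over others. Each ratio, though, compares the same circle in identically processed, stage-matched buds, so sequence-dependent biases largely cancel. To generate most of the list, processing would have to differ severalfold and consistently between the lines, and nothing described suggests that. Divergent-primer qPCR then measures the same junctions with an independent normalisation.

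At the shared stage, the two sets of ratios should therefore agree in direction for most of the twenty circles and correlate positively. Exact fold changes will differ, often being smaller by qPCR, and a few low-count candidates may fail to confirm. Because the twenty were drawn at random, that agreement would support the differential list as a whole.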